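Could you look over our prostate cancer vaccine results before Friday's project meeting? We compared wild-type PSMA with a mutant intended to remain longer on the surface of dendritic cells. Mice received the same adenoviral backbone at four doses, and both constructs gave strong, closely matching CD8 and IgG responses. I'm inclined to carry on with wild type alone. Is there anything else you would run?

Matching curves can arise because two antigens are equivalent, or because a powerful vector supplies so much of both that their differences stop mattering. Lower doses reach fewer cells, but output per cell may remain ample. That account is tentative and thinly supported, so let a weaker format decide.

Encode both antigens as mRNA in lipid nanoparticles. Try wild type first at 1.5 µg, with an intramuscular prime and boost, aiming for a measurable response distinctly below your adenoviral one. Then compare the pair in roughly ten mice each. Read responses against wild-type PSMA and put a confidence interval on the ratio for each platform.

Your mutation might also behave differently in people. Put both vectors into monocyte-derived dendritic cells from each of about six donors, and check surface PSMA and viability at 48 hours.

Keep the mutant if it shows a repeatable advantage, folds properly and loses nothing in adenovirus. Let it go if these tests also rule out a meaningful gain. Any claim of better tumour control needs separate testing.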